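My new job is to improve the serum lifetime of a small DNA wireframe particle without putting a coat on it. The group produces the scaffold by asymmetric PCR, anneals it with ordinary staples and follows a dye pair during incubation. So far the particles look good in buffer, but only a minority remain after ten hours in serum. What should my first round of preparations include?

Since we synthesize the scaffold, I can build phosphorothioate linkages into it with α-thio-dNTPs. My instinct would be to raise their share until amplification gives out, but that would overshoot. Assembly is already impaired at 35%. At 50% I could collect a respectable amount of scaffold and still get misfolded, easily digested particles. Adding staples is no remedy I can count on.

My default will be 20%, meaning 160 µM normal and 40 µM α-thio nucleotide for each of the four bases. The best range is about 15–20%, where I can hope for half the particles to last ten hours instead of a quarter.

That range rests on one geometry, so I will prepare 0, 10, 15, 20 and 35% and use a single serum lot. I will look for unfolded scaffold by microscopy as well as on gels. From donor intensities with and without acceptor, I get E = 1 − I_DA/I_D. After a final DNase digestion, the intact fraction is (E − E_digested)/(E_initial − E_digested). Folding and survival will decide which batch I keep.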